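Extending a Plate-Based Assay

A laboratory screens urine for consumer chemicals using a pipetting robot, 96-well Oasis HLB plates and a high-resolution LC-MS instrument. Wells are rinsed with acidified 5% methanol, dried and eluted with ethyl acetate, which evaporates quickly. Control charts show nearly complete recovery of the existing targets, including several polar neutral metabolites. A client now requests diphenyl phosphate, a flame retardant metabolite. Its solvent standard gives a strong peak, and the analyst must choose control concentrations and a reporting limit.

Recovery belongs to a particular combination of analyte, sorbent and solvents, so the control charts cannot vouch for the newcomer. In plates as in cartridges, HLB used with an acidic rinse and ethyl acetate can lose most of certain acidic or phenolic compounds, and diphenyl phosphate is vulnerable. For the worst affected compounds, assuming a modest loss overstates recovery roughly tenfold. Overly tight binding is a possible but unproven cause, and the evidence is too narrow to replace a local measurement.

1. **Compare sorbents first.** Set up HLB and at least one different chemistry, such as Plexa. On each, assign pooled urine to blank wells, three wells spiked before extraction and three whose eluates are spiked. Include all targets, since a polar neutral that recovers fully on HLB may be largely lost on Plexa.
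2. **Calculate recovery.** Use 100 × area spiked before / area spiked after. Substitute a labeled analog if the pool contains the analyte. Results far above 100% suggest interference.
3. **Find the missing material.** Collect the load effluent, the rinse and a further elution with methanol or ammoniated methanol in separate plates. The first two reveal poor retention, and the third reveals incomplete elution.
4. **Correct large losses.** Change the sorbent or test another eluent. Stronger controls do nothing for client specimens. Where compromise is unavoidable, protect the targets requiring the lowest limits and give poorly recovered ones their own labeled standards.
5. **Adjust the rinse.** Increase methanol by five percentage points at a time, stopping short of the strength at which any target declines. Watch weak bases closely.
6. **Set concentrations last.** Check low-level precision and determine the matrix factor, spiked eluate area / solvent standard area, in dilute and concentrated urines. Base the controls and reporting limit on recovery multiplied by this factor, because even a fully recovered compound can be heavily suppressed.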